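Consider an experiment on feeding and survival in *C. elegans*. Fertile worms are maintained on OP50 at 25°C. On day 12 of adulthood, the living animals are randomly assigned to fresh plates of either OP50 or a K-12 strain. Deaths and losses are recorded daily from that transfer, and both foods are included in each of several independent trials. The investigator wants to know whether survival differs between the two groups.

Lifelong diets at 25°C mostly alter deaths before about day 10, an effect that the logrank test can miss and that calls for an early-weighted Wilcoxon test. These worms shared one food until day 12, so that period cannot contribute a diet difference. Prespecify the ordinary logrank test, counting time from assignment:

`survdiff(Surv(day, dead) ~ food + strata(trial), data = switched, rho = 0)`

As usual, inspect the curves, and report the difference in Kaplan-Meier mean remaining lifespan with its confidence interval.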